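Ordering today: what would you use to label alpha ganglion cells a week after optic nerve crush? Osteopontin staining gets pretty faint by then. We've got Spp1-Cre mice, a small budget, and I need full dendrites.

Order a stock AAV2-CAG-FLEX-GFP and inject it intravitreally three weeks before the crush. Recombination then happens while Spp1 still marks alpha cells, and GFP stays on when osteopontin fades.

For separable arbors, try 1 µl at roughly 1e10 and 1e11 vg/ml in a few eyes, going higher if labeling is too sparse. Add an anti-GFP antibody to the order, and stain whole mounts for three to five days to recover fine dendrites. Check specificity with SMI-32 and osteopontin in uncrushed eyes.

A reporter cross suits counting better, but gives overlapping arbors and can include developmental and injury-induced Spp1 expression. If the nerves are already crushed, target large somata for Neurobiotin fills and confirm with SMI-32, accepting a bias against shrunken cells.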